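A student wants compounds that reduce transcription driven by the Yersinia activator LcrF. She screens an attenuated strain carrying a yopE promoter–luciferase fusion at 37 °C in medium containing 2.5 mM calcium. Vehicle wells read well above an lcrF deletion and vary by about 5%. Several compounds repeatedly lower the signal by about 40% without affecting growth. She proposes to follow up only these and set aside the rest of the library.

Question 1. What would be wrong with quickly concluding that her hit list is unreliable because it came from a promoter reporter?

Answer. That would apply a concern from a different experiment. In low calcium, reporters detect secretion inhibitors through feedback that appears to need a strong block, so modest inhibitors can be missed unless secretion is measured for every compound. Her medium is high in calcium, where that feedback is off, and transcription is the very thing she wants to measure.

Question 2. How should she score the library?

Answer. She should proceed as planned. With luminescence L adjusted for density, inhibition is 1 − (L_compound − L_deletion)/(L_vehicle − L_deletion). A repeatable 40% fall lies well outside her noise, and the deletion shows that there is room to detect a decrease.

Question 3. What follow-up is needed?

Answer. For the hits alone, she should check luciferase inhibition, unrelated genes and virulence plasmid copy number before attributing anything to LcrF. A secretion assay across the library would not help answer her question.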